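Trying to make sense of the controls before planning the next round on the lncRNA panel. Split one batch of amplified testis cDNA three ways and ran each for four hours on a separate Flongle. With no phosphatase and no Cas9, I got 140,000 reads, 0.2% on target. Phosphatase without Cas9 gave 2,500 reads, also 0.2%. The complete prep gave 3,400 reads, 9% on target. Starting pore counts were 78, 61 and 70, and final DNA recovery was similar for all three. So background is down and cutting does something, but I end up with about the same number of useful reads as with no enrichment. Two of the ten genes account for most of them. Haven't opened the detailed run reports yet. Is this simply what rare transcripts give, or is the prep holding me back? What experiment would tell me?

The prep may well be holding you back. You got about 280 target reads without enrichment and 306 with it. Your phosphatase suppresses background reads, but leaves cDNA's abundant 3' hydroxyls intact. These probably still pick up adapters, which survive cleanup and occupy pores without giving reads. DNA recovery mostly measures background, so it won't reveal this.

Open the reports first. Lots of adapter supports this explanation. Plenty of available pores means too little adapted library, whereas unavailable pores or rapid pore loss point to cleanup or the Flongle. Then compare counts per gene. If the same two dominate the unenriched run, that's expression. Genes that drop out only after enrichment suggest poor guides or missing target exons.

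If adapter is high, run your current prep beside one with two additions:

1. Before dephosphorylating, block 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer (37°C for two hours, then 75°C for 20 minutes), and bead-purify.
2. After cutting, remove bound Cas9 with a thermolabile protease, then heat inactivate before A-tailing.

Look for less adapter and more target reads per pore per minute. Rare transcripts may gain little, since freeing pores adds no target molecules.

If adapter is low or yield stays poor, do a spike-in. Make amplicons spanning each gene's guide site, distinguishable from the cDNA by their ends, and add them equally at about 1% of total mass. Include an unrelated phosphorylated, A-tailed fragment at known molarity just before ligation as a reference. Good amplicon recovery relative to that means your transcripts are simply rare. Individual failures identify bad guides, while uniformly poor recovery implicates Cas9, tailing or incomplete phosphatase inactivation. Digesting the amplicons and running a gel checks cutting separately.

If the prep passes, try three to five times more input, scaling the blocking to match. For thousands of reads per gene, switch to hybridization capture, or targeted PCR if the transcript ends are known.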